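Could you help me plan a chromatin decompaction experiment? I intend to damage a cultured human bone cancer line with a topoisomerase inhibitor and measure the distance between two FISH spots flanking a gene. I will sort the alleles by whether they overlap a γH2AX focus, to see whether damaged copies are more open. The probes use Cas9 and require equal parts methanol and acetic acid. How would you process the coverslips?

The natural move is to start with your FISH fixative, but expect that to remove most γH2AX foci, making damaged alleles look undamaged. Fix in cold methanol alone, finish the primary and secondary incubations, and then add the acid mixture. Counts should largely survive without crosslinking, with reduced contrast. Labs report differing outcomes, so run both orders beside a methanol-only coverslip. If both lose foci, try another antibody or light crosslinking after staining, and recheck FISH. If acid first matches methanol, either order will do. If only staining first matches, use that.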